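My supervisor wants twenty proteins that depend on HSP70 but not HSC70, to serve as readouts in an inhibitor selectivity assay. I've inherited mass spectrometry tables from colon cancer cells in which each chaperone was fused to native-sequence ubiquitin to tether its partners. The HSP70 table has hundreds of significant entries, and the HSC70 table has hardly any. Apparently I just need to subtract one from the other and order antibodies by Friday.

The native-sequence ubiquitin stops me, because it still has lysine 48. That can blank an HSC70 list while leaving HSP70's intact, probably by routing the trapped complexes to the proteasome, though the degradation is only inferred. Subtraction would label shared clients as HSP70-specific, and our assay would say nothing reliable about selectivity. The antibodies must wait. I'll remake both fusions and their controls with K48R, repeat the purifications, and check that HSC70 recovers HOP, HIP and HSP90. Only then will I choose twenty candidates to test for dependence.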